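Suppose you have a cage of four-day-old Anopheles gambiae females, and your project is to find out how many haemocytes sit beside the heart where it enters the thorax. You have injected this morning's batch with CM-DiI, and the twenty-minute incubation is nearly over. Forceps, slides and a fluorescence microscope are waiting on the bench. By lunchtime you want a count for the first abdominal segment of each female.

Do your counting before you cut anything. Chill each female, restrain her back upwards without pressing on the thorax, move the wings aside, and focus through the dorsal cuticle. Score the labelled cells between the segment's borders straight away.

Why not dissect? The flight muscles are right next door. In an uncut mosquito the dye picks out haemocytes, but once you tear those muscles, their fibres absorb it too. Cells you could have seen a moment earlier vanish into the glow, and the number in your notebook comes out too low.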